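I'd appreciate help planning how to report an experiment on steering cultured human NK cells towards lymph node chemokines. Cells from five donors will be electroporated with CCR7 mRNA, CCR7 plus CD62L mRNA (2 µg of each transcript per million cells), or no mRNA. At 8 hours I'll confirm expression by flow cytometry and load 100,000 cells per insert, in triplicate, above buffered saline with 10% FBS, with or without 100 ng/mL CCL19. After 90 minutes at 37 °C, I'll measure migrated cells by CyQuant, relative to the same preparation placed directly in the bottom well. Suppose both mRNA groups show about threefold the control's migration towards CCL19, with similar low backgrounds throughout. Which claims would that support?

That result would support the claim that CCR7 mRNA increases human NK cell migration towards CCL19 about threefold in vitro, 8 hours after electroporation, and that the gain is retained when CD62L mRNA is delivered with it. You could also report that CD62L gave no detectable further increase in this assay.

Could simply loading the cells with mRNA produce the difference, by changing their viability or native receptors? It would have to triple migration towards CCL19 while leaving background movement alone. All three groups are electroporated, so they share the main stress, and each is measured against its own input, which accounts for differences in cell number and signal per cell. Any extra toxicity from the mRNA would tend to lower migration. The double-transcript group also receives twice as much RNA yet migrates no differently, which argues against an effect of RNA load. With surface CCR7 confirmed by flow cytometry, you can reasonably attribute the gain to the receptor you introduced.

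The similarity between the two mRNA groups is what I would expect. CD62L mediates tethering and rolling on high endothelial venules under flow, and a static insert doesn't call on that function. Your conclusion therefore concerns the chemokine response, with lymph node homing and any benefit from CD62L remaining questions for later work.

For the report, average the triplicates and treat the five donors as your replicates. Plot the percentage of input that migrated with and without CCL19, connect each donor's values, and give the paired fold changes with confidence intervals beside the expression data. Suitable wording would be: "Electroporation with CCR7 mRNA, alone or with CD62L mRNA, increased NK cell migration towards CCL19 approximately threefold over mock-electroporated cells, with similar basal migration."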